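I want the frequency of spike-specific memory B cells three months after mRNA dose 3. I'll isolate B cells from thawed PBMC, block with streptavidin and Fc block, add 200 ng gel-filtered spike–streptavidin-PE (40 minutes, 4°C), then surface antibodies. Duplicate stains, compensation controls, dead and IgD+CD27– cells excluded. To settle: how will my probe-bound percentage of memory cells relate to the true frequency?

The probe-bound percentage is the true frequency multiplied by detection efficiency, plus background. What matters is the size of those errors relative to the response, which three months after a third mRNA dose is usually substantial, roughly 0.5–2% of memory B cells.

Background could come from receptors recognising streptavidin or PE, or from general stickiness. Unlabelled streptavidin competes for the first group, gel filtration removes aggregates, and Fc block and exclusion of dead and naive cells reduce other unwanted events. PE-specific memory cells remain unblocked, and duplicates would not expose them. However, residual background is likely to be roughly a few hundredths to a tenth of a percent. Against a 1% signal, that contributes about a tenth or less. It would need to reach several tenths of a percent to change the interpretation, so it matters mainly in weak responders or unvaccinated samples.

In the other direction, cells with low affinity or little surface receptor may escape detection. Multivalent spike, bright PE, cold staining and addition of the probe before the antibodies all favour detection, and boosted memory cells are largely affinity matured. Losses should therefore be modest.

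The probe-bound percentage should be a good approximation of the true frequency, with most positive cells being spike-specific and a small background partly offset by missed weak binders. It can be reported as spike-binding cells per gated memory B cell. A streptavidin-PE control without spike would quantify the background and is most useful for values near 0.1–0.2%.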